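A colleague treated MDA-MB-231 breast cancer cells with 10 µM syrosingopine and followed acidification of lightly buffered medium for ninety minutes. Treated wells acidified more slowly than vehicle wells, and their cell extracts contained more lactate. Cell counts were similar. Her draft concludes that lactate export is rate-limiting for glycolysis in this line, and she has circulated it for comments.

Hold the conclusion until sustained flux has been plotted against measured permeability, with intracellular pH (pHi) known at each dose. Ninety minutes may capture only the period when lactate is accumulating, before the steeper gradient restores efflux. This dose can also acidify cells, and a tenth of a pH unit can cost around 20% of glycolysis. Higher extract lactate fits either explanation.

She may still be right. The evidence is mixed, and breast lines can stay suppressed where pancreatic lines compensate. These steps will test hers.

1. Add lower doses, including 1 µM, and read pHi with calibrated cSNARF1. Give most weight to doses that do not shift it.

2. Superfuse the cells with 30 mM lactate for about five minutes, then with lactate-free solution, both containing drug. Switch fast, or permeability will be underestimated. Calculate P = β × (initial dpHi/dt)/([H⁺]in[lactate]in). Here β is intrinsic buffering capacity from stepwise ammonium removal, and [lactate]in is 30 mM × 10^(pHi − superfusate pH). Remeasure after overnight exposure in case another transporter isoform appears.

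3. Extend the plate run to about 16 hours in 2 mM HEPES plus 2 mM MES, with equal starting pH, volume and cell density. Sum the pH changes multiplied by medium buffering capacity, verify against final lactate, and compare slopes beyond the lag. Watch medium pH, because pHi can follow it by over half as much.

4. Support the extract readings, which are vulnerable to washout, with protein lactylation. Validate this indirect marker using galactose-fed and lactate-supplemented controls, and test whether added L-lactate itself slows glycolysis.

5. Plot flux against P as fractions of vehicle. If pHi dropped, compare the loss with a drug-free flux–pHi curve made by varying medium pH. Low-chloride medium, which raises pHi alone, helps separate internal from external pH effects.

Her claim is supported if flux falls in proportion to P at constant pHi. If flux holds while P falls, she should report compensation.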